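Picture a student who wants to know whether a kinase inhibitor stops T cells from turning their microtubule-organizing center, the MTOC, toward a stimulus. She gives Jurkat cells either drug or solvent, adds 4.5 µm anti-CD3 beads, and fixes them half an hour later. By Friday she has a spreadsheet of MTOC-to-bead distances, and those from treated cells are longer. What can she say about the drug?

Most of us would first compare those distances with chance, imagining a bead touching the outside of a cell. But Jurkat cells can swallow these beads efficiently. By rough geometry, ignoring the nucleus, a random point falls within 2 µm of an external bead about 3–5% of the time. Put the bead just inside, and that becomes 20–40%. A drug that merely blocked swallowing could appear to block polarization. Non-activating beads won't settle it, because they may be swallowed less.

So she should offer the cells something flat. She lets cells carrying mouse anti-CD3 settle on glass coated with anti-mouse IgG for 15 minutes at 37°C, then fixes, stains and takes z-stacks. A polarized MTOC is centered and at the glass in both side views.

Would primary T cells spare her the trouble? They can engulf beads too. She would have to check, score only confirmed external beads, and move to glass if uptake were common. We lack firm uptake frequencies, so measure your own using z-stacks with a membrane marker.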